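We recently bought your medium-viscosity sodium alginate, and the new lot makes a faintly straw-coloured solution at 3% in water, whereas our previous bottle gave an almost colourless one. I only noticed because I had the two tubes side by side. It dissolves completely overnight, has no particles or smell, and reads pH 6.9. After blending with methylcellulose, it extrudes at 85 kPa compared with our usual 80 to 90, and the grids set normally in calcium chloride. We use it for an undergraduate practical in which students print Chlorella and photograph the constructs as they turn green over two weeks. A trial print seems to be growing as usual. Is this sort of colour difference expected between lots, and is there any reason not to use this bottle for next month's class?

Yes, that colour difference is normal, and I would use the bottle for your class. Alginate is extracted from brown seaweed, and traces of natural coloured compounds vary with the harvest and processing, so a 3% solution can range from almost colourless to pale yellow-brown.

You have already checked what matters: it dissolves cleanly, has a sensible pH, extrudes within your usual range, sets properly and supports growth. There is no need to change the recipe or print settings.

A faint tint is unlikely to show in thin grids. Have the students take a day-zero photograph on a white background and keep the lighting and white balance fixed, so each construct has its own baseline. Until then, just store the powder tightly capped somewhere cool and dry.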